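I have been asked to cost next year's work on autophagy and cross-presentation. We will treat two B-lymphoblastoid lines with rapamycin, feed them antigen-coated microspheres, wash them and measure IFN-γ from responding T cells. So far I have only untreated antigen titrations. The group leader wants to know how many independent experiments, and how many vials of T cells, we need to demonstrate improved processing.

Each IFN-γ value will come from uptake, processing, the presenters' ability to stimulate and the T cells' ability to respond. Rapamycin may affect more than one of these. Even with autophagy induced and the drug washed away, output can drop for processing-independent peptide too, while viability, uptake and MHC-I appear unchanged. I should therefore budget for a decrease.

My biggest extra cost is a minimal-peptide arm at every dose, including vehicle, matched to a subsaturating microsphere response. That roughly doubles the T cells per experiment.

With R as drug divided by vehicle, our processing question concerns D = ln(R for microspheres) − ln(R for peptide), assuming both suffer equal proportional suppression. Powering on microspheres alone would answer only whether the net response changes.

I need about 8(s/d)² + 2 experiments per line for 80% power at two-sided α = 0.05, where s is the between-experiment standard deviation of D and d is the log effect sought. If they are equal, that means ten. Existing evidence is slim, so I will get s from a pilot. I must also cost labelled microspheres, because any difference explained by uptake cannot be credited to processing.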